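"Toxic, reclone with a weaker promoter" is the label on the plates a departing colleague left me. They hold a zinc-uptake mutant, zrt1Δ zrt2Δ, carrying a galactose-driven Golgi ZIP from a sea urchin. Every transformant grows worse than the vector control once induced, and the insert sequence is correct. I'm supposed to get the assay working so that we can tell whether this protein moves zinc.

Before recloning, I should ask whether the assay is already working. Golgi zinc dumped into the cytosol may inhibit even yeast that import little of it. A weaker promoter would reduce transport and protein burden together, so healthier colonies wouldn't tell me which had mattered.

TPEN can tell me more, because it chelates zinc within the cell and has no obvious way to cure a general burden. Tomorrow I'll put matched dilution series of both strains on two galactose plates, one containing 20 µM TPEN. Should the vector spots fade badly, I'll repeat at a gentler concentration. Then I'll compare the sea urchin strain with itself across plates. If it gains growth, cytosolic zinc excess is supported. If it only looks closer to an ailing control, I have no rescue.

Piling on zinc would be a weaker first move, as unhealthy cells often tolerate any extra stress badly.

This behavior isn't established across the family, and TPEN captures other metals too. I'll see whether adding zinc back cancels any benefit before relabeling the plates.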